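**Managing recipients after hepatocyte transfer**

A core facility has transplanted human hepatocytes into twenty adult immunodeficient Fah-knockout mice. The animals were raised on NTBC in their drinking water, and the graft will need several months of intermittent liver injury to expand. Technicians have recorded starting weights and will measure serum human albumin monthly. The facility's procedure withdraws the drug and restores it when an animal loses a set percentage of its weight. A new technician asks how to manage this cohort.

Weigh the animals regularly and restore NTBC at the approved threshold, or sooner if they appear ill. Withdraw it again after recovery, and follow albumin as planned.

Rescue needs fixed, previously calibrated dates when the hosts are Fah-deficient rats, whose weight reflects liver damage unreliably and who can die within two weeks of withdrawal. These recipients are mice. They decline over a month or two without the drug, and weight loss gives a workable warning. The facility's usual procedure, with its normal humane endpoints, is appropriate.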